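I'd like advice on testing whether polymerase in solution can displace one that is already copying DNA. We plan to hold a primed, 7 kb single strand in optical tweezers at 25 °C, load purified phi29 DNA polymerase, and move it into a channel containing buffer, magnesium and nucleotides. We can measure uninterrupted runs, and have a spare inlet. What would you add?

The customary challenger is a catalytically dead copy, which means introducing something inactive that can still bind. Such a molecule can mislead when it has other partners to act on. At SV40 forks, dead Pol δ may attach to the helicase and stabilize it, leaving the resident in place, so runs can lengthen where one expected them to shrink.

That requires a second protein for the mutant to support. Your polymerase works as a monomer, and your reaction has no helicase, clamp or other accessory factor. What remains is competition for the DNA, which is what you want to measure.

Go ahead with the ordinary challenge. Feed a mutant lacking both polymerase and exonuclease activity through the spare inlet at several concentrations, and compare runs with those in buffer. Shortening that increases with dose supports displacement, since filling a site after the resident has left cannot shorten a run.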